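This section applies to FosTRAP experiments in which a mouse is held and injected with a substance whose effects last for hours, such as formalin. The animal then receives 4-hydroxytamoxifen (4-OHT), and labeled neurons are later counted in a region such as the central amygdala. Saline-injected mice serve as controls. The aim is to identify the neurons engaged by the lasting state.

Most people first try dosing at one hour to match peak Fos. However, handling and puncture also induce CreER in this region, and early 4-OHT can label those cells permanently.

1. Habituate mice for five days and avoid general anesthesia during labeling, because both unfamiliar handling and anesthetics activate the central amygdala.
2. Start with a five-hour delay for formalin. This step matters most, because the injection response fades while formalin-driven activity persists.
3. Inject 50 mg/kg 4-OHT intraperitoneally, made fresh at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Recheck timing if you use oil, which changes release.
4. Run stimulus and saline groups at two and five hours beside a 4-OHT-only group, since five hours is not a proven optimum.
5. Use the delay that puts saline near baseline and keeps stimulus labeling high. A larger count is no advantage if the procedure produced it.
6. Shorten the delay if you want the acute response or the activity is brief, because late dosing can miss those neurons.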